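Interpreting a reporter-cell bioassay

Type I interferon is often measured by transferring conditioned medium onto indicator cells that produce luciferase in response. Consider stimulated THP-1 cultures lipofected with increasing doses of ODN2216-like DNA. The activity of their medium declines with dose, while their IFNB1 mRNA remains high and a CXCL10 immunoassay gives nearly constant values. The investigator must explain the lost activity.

Constant CXCL10 invites suspicion of the indicator cells. However, the producer cells may have largely stopped making protein, because CXCL10 can escape a translational shutdown that silences interferon. Their translation must be measured both globally and by transcript.

Include untreated cultures, and match each dose with an equal mass of control DNA bearing thymines in place of the terminal guanines. Record viability. About eight hours after transfection, add 100 µg/ml cycloheximide and resolve cytosolic lysates on 10–50% sucrose gradients. Diminished polysomes in the 254 nm trace indicate shutdown.

Divide each gradient into about four fractions, adding equal foreign RNA before extraction and RT-qPCR. A transcript's share in a fraction is 2^(Ct_spike − Ct_target) divided by the sum of those values across fractions. Movement of IFNB1 toward light fractions and CXCL10 toward heavy ones indicates selective escape.

Follow endogenous messages, since plasmid reporters with CXCL10 untranslated regions can miss the escape. If translation is intact, examine secretion, interferon stability and interference with the bioassay.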